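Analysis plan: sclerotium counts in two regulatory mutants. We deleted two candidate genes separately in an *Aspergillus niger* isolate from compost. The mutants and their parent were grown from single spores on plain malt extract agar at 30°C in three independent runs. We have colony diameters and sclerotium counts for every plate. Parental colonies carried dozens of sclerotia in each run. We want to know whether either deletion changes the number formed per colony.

We will analyse the existing counts. Ordinary plates hide sclerotium defects when the parent itself makes essentially none, as with the common laboratory strain. That situation calls for separate malt extract plates containing 1% Triton X-100. Our parent produces sclerotia reliably on plain agar, so a reduction would already be visible and induction is unnecessary. For each plate, we will divide the sclerotia on well-separated colonies by the number of those colonies. We will compare each mutant with the parent within runs, reporting diameters alongside to flag poor growth.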